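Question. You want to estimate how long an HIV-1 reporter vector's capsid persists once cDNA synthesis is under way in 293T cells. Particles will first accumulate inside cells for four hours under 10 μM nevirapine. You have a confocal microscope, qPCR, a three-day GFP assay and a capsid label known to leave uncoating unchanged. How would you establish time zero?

Model answer. A label could disturb the capsid, but this one is stated not to.

The harder matter is that the timed event must follow an imposed arrest. It is easy to record when an inhibitor is taken away, but that says little about when activity returns. Some drug may remain, and arrested complexes may not survive the wait. If the medium change were called zero here, hours of suppressed synthesis would be scored as hours of active copying. Capsids could then appear to withstand synthesis for longer than they do.

After this dose and duration, the working prediction is a flat or shallow cDNA curve, without a synchronized burst. Retaining just 1% of the drug would halve the rate, although retention is an untested explanation. Particle decay alone doesn't account for the shortfall, and its size must be measured locally.

I would therefore establish recovery by qPCR before choosing any zero. Untreated, pulsed and continuously treated cultures would receive identical medium changes, with the last revealing leakage through the block. I would measure early and late products at washout, hourly and the following day, using one untreated reference. The GFP assay cannot substitute, since particles restarting many hours late could still score.

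Washout qualifies as time zero only if the ensuing slope promptly approaches the untreated initial rise. Failing that, I would try lower doses, shorter pulses and more washes, verifying the restart before imaging.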